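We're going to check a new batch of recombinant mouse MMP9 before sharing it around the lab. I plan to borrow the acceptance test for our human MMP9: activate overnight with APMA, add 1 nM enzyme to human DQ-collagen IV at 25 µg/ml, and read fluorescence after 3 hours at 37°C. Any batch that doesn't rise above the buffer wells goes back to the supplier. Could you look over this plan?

Test the batch on DQ-gelatin instead. Although 1 nM human MMP9 digests human DQ-collagen IV, bench experience says to expect no usable signal from the mouse enzyme at that dose, even when it cleaves other substrates. Your test could reject an active batch.

After APMA activation, mix 1 nM mouse MMP9 with 25 µg/ml DQ-gelatin, alongside no-enzyme blanks. Read at 30 minutes, with excitation at 485 nm and emission at 520 nm. If the signal clearly exceeds the blank, record the batch as active, whatever it does on collagen IV.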